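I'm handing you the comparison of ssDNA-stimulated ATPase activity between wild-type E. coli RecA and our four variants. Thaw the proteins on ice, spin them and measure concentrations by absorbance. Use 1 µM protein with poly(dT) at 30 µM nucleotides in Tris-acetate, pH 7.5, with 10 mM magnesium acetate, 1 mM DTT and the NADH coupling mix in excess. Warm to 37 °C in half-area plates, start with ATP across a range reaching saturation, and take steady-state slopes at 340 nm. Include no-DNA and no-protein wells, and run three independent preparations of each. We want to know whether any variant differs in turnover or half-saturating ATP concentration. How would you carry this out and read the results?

At 340 nm we are watching NADH disappear, one molecule for each ADP recycled, so anything that makes ADP or oxidizes NADH looks like RecA activity. The no-protein wells cover spontaneous NADH loss and background from the coupling mix, while the no-DNA wells reveal DNA-independent activity in each preparation. ADP in the ATP stock gives an initial drop rather than a sustained slope. A contaminating DNA-stimulated helicase would escape both controls, but nothing here suggests one, and it would matter mainly for claims of trace activity in a nearly dead variant.

Could something hide a real difference? At three nucleotides per monomer, we have tenfold more binding sites than protein, and poly(dT) has essentially no secondary structure, so we need no SSB. Magnesium at 10 mM covers ATP up to several millimolar. Excess coupling mix keeps RecA rate-limiting and removes inhibitory ADP. Assuming roughly 20 to 30 turnovers per minute and a path near half a centimetre, we expect a fall of roughly 0.06 to 0.09 absorbance units per minute, which is comfortably measurable after filament assembly and before NADH runs out.

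We would subtract background, convert slopes using the NADH extinction coefficient and actual path length, and divide by protein concentration. Fitting each preparation's ATP curve, allowing for cooperativity, gives the plateau turnover and half-saturating concentration. Both reflect filament formation as well as catalysis, so a lower plateau could mean less protein bound or slower hydrolysis. That limits claims about mechanism, but it does not undermine the comparison you asked for.

I am fairly confident that none of these risks warrants a change, so we should go ahead as planned. We would read shifts beyond the variation between preparations as differences in apparent turnover or half-saturating ATP concentration under these conditions.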